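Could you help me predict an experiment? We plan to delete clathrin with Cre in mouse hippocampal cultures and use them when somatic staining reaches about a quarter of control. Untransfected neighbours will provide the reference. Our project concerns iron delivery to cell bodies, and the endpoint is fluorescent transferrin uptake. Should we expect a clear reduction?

Incomplete depletion does raise the question of whether the remainder can sustain full output. Leftover protein can hide a defect when a process needs only a small share of the normal supply. The receptor US28, for example, signals strongly after heavy depletion, probably by nearly saturating its downstream partners.

In your neurons, synaptic vesicle retrieval can behave that way, persisting at a quarter of normal clathrin and collapsing near an eighth, even when warm. Labs differ on this, so people studying retrieval should check it against measured clathrin and not rely on a transferrin control.

Your endpoint, however, is transferrin uptake itself, which falls roughly in proportion to clathrin at these levels. Expect something like a quarter of control uptake. Use the planned depletion, subtract background, and compare the depleted cell bodies with their neighbours as usual.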